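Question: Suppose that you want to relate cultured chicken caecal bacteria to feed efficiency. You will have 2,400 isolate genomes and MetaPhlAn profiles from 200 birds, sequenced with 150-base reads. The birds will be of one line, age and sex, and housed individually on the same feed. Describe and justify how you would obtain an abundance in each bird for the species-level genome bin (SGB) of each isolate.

Model answer: Confounding by diet or breed is the familiar hazard in such work, but both are held constant here.

The less visible difficulty is that new specimens must be fitted into categories that another procedure has already applied. A substitute procedure may reproduce most of its decisions while departing from it for certain groups. Confidence in the substitute's answer cannot reveal which groups, since it measures fit by the substitute's own standard.

The natural substitute is average nucleotide identity (ANI) to reference genomes, while the profiles rest on marker genes. In human gut collections, whole bins can receive different labels from the two, even with the database matched. The same should be suspected, and tested, in chickens. A species associated with efficient growth might otherwise appear absent, or its association be attributed to the wrong cultures.

I would assign provisional bins with FastANI against the profiles' database release, borrowing the human gut cutoffs of over 94% identity and 30% aligned fraction. I would then select all failures and, as an untested starting number, three to five random genomes from every bin. Each would supply simulated 150-base reads at tenfold coverage, to be profiled with the same version, database and settings as the birds.

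Agreeing labels would stand. A bin whose tested members all received one alternative would be relabelled throughout, and a bin with mixed results would have every member profiled. ANI failures would take their profiler labels, and genomes unassigned by both methods would be excluded. I would then extract abundances using the final identifiers exactly as MetaPhlAn prints them.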